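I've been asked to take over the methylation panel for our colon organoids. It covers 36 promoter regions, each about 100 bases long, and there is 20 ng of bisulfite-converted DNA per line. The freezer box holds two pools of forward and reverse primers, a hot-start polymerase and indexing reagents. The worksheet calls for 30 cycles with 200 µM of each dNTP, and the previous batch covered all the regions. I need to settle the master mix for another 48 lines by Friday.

Converted DNA, many targets and 100-base stretches remind me of inversion probe capture, so I should check whether its dNTP problem applies. When Stoffel fragment fills a probe's gap and Ampligase seals it, raising dNTPs can shift the products toward something other than correct circles. For that chemistry I would try 5–50 nM for 16 hours around 50 °C. I would also sequence a titration to check inserts and coverage, since not every lab sees the effect.

What I have here is pairs of forward and reverse primers. This is ordinary multiplex PCR, with nothing to circularize and no empty circles to compete. Nanomolar dNTPs can suffice for copying each target once, whereas thirty cycles consume vastly more. Cutting the supply would just starve my amplification.

I'll keep 200 µM of each dNTP and follow the worksheet. I'll add a water blank and methylated and unmethylated controls, look for primer dimers before pooling, and review depth per amplicon afterward. The master mix can be made today.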